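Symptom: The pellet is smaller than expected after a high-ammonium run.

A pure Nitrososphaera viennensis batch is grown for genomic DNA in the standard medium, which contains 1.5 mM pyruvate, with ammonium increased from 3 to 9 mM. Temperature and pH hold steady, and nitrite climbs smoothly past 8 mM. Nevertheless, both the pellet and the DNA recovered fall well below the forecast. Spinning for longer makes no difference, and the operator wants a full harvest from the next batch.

Likely cause: The culture outran its pyruvate. This additive is a consumable peroxide scavenger, so tripling the ammonia oxidized increases the need for it. A shortage can halt cell production well before nitrite production, making any nitrite-based forecast too high. Nitrite toxicity is unlikely at this concentration.

Remedy: Add up all ammonium, including feeds, and supply at least 0.5 mol of pyruvate per mole. A 9 mM batch needs 4.5 mM. Check purity, because the richer medium favours bacteria.

Verification: Plot cell counts against nitrite from inoculation to harvest. The early slope should be near 3–3.5 × 10⁷ cells/mL per mM, and later points should stay on that line. If the plot bends flat, correct the pyruvate supply immediately, without waiting for oxidation to slow, and look for renewed growth. This check matters because the ratio is a working recipe with little testing behind it.

For an affected batch that cannot be recounted, assume no growth since the last count. Divide the cells required by that density and by your recovery fraction to obtain the harvest volume.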